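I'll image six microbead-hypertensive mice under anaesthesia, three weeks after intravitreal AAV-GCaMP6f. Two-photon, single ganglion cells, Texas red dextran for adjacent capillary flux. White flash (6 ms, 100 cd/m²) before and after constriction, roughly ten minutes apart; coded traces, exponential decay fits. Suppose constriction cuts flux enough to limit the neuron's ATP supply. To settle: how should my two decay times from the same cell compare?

After a flash, calcium returns to baseline through plasma membrane and endoplasmic reticulum pumps, which consume ATP, and through sodium-calcium exchange, which depends on the ATP-driven sodium gradient. If ATP becomes limiting, clearance slows and the GCaMP6f signal stays elevated for longer. The indicator's own off-rate is the same in both recordings, and its expression will not change appreciably in ten minutes.

Could the first flash itself alter the second response? Its effects would have to persist across the whole interval. Neuronal refractoriness lasts milliseconds, a calcium transient clears in seconds, and adaptation to a 6 ms flash of this strength should fade within seconds to a minute or so. Ten minutes leaves ample recovery time, so carryover will not account for a change. Ocular hypertension may already have slowed clearance, but each cell serves as its own reference.

The decay time after constriction should be longer than the one before it, by an amount that depends on how severe the ATP shortfall is.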